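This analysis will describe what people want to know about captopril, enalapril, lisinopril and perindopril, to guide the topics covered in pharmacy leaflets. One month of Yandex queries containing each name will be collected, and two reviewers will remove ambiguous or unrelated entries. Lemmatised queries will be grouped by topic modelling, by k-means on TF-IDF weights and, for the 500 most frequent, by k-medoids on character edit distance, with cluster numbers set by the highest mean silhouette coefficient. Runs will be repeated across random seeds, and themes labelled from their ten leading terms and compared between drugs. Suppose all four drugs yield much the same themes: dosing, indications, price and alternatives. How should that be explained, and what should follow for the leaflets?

My first thought is that dosing, indications, price and alternatives are what people ask about almost any medicine, so I want to know whether these steps could have preserved a difference. Captopril is a useful test, because in Russia it is widely taken for sudden rises in blood pressure, often under the tongue, while the others are mainly daily treatment.

Collecting by generic name omits Kapoten and Prestarium searches, and manual cleaning may remove oddly worded symptom questions, although I doubt either would displace the leading themes. Text processing does more. Lemmatisation is mostly harmless, but treating queries as bags of words breaks up phrases, and any stop-word removal makes "at what pressure to take" resemble an ordinary indication query. Edit distance groups by spelling and length, and its top 500 queries already exclude the rare ones.

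Then I reach the silhouette coefficient, which averages over all queries. Questions about pregnancy, swelling, cough or interactions might each make up roughly a percent or less, in varied wording, so separating them would barely improve the score. They would probably be absorbed into large clusters, where ten leading terms would hide them. Likewise, "under the tongue" and "morning or evening" could both end up labelled as dosing. Repeating across seeds would simply reproduce that merging.

I would explain the shared themes as real, common question types seen at a resolution too coarse to show that the needs are the same. Before drafting, I would search the original queries for urgent use, onset, repeat dosing and safety terms, hand-code a sample from each cluster, and compare frequency-weighted shares between drugs. I expect captopril to stand apart. The leaflets can share the four themes as a framework, but need drug-specific dosing, advice on sudden high readings and emergency care, particularly for captopril, and warnings on pregnancy, angioedema, cough, kidney function and interactions regardless of search rank.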